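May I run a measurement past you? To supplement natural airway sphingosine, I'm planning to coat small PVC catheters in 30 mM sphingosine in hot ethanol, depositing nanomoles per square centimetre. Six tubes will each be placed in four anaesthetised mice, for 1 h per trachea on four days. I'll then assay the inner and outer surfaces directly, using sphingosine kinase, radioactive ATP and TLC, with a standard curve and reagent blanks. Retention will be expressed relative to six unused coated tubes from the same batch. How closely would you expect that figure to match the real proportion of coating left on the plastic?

Let's put the possible sources of signal side by side. The kinase can't distinguish our coating from airway sphingosine, so adhering mucus could inflate retention. But we start with nanomoles per square centimetre, while a microlitre or so of mucus at roughly micromolar concentrations brings picomoles. Even ten times that would matter only if almost all the coating had gone.

What about shed coating caught in the mucus? We would count it, but only the portion that stays on the withdrawn tube. To mislead us badly, that thin film would have to hold a large share of the original load. A small contribution is likelier, and a gentle, identical rinse of used and unused tubes would limit it.

We also need the signal to scale with the amount present, since limiting enzyme or inaccessible layers could hide losses. The standard curve checks assay capacity, and the matched unused tubes cancel much of the recovery error. Solvent extraction of a spare tube would confirm that we reach the whole film.

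With readings in the linear range, we'd expect the figure to track the real proportion remaining reasonably closely, as a rough estimate within 10 to 20 percentage points. Assay and coating variation should outweigh natural airway sphingosine.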